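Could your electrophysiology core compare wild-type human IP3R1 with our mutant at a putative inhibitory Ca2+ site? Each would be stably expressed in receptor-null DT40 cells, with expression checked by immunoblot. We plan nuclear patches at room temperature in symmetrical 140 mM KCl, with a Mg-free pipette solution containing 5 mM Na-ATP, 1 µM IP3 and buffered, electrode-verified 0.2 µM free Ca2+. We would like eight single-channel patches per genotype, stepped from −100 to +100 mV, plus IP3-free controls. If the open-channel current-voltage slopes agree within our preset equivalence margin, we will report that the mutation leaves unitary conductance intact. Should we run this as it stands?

The claim concerns current through an open channel, so I need to ask what could distort that amplitude. A mutation at an inhibitory calcium site might well change open probability, but that would not alter the slope as long as openings are resolved. With 1 µM IP3, 0.2 µM calcium and ATP, I expect enough activity from IP3R1, and in a patch on the outer nuclear membrane the pipette solution faces the cytosolic side, where those ligands act.

Magnesium reduces the conductance of this channel and can bend its current-voltage relation, but it is absent from the pipette. Free calcium is far too low to compete appreciably with 140 mM potassium. ATP binds calcium, which could upset a calculated concentration, but the electrode measurement covers that. The sodium accompanying 5 mM ATP is permeant and may shift the reversal potential and slope slightly, though equally for both genotypes. If free ATP or the larger voltage steps shortened openings, I would expect fewer measurable events at some potentials, with the remaining range still defining the slope.

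Could the wrong channel be measured? The null background excludes endogenous receptors and mixed tetramers, while the IP3-free controls and the large conductance help separate the receptor from other nuclear channels. Unequal expression would affect how often a patch contains a channel, without changing its unitary current.

Eight patches would be thin for a gating comparison, but conductance is usually much more reproducible. The preset equivalence margin also protects the conclusion, since noisy data would give a confidence interval too wide to fit within it.

I would run this as proposed, with good confidence that equivalent slopes would support unchanged unitary conductance under these recording conditions.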